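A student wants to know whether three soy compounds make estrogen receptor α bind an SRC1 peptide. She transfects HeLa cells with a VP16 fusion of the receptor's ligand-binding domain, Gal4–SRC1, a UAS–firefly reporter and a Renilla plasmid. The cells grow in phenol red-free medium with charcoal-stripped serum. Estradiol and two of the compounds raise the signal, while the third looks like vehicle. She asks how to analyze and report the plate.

Question 1. What should she calculate?

She should divide firefly by Renilla in each well, then divide each treatment's mean ratio by the vehicle mean from the same plasmid mix. This ordinary fold change is the right measure here.

Question 2. Could a missing partner receptor explain the flat compound?

No. That concern applies to receptors that pair with RXR. FXR, for example, can need cotransfected RXR to show coactivator recruitment even though Gal4 supplies the DNA binding, and weak agonists may look inactive without it. Her receptor is estrogen receptor α, which forms homodimers and does not rely on RXR. Her plasmid mix is complete, so an RXR titration would serve no purpose.

Question 3. What may she conclude?

After the routine checks that Renilla is steady and that empty VP16 vector gives no induction, she can report that two compounds promote SRC1 recruitment. The third gives no detectable recruitment of this peptide at the concentration tested. Other doses and other coactivators remain separate questions.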